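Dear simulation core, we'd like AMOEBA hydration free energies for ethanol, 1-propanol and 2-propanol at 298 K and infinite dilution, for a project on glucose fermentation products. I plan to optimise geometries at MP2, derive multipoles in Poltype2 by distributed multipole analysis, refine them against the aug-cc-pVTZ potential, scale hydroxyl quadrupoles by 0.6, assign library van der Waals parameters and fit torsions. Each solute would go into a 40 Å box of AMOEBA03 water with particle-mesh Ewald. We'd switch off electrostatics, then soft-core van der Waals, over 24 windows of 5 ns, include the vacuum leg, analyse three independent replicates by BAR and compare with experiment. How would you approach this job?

A 40 Å cube holds roughly 2,100 water molecules, and each alcohol is only about 5 Å long. That leaves around 35 Å between periodic copies, comfortably more than twice a typical 12 Å van der Waals cutoff. The nominal concentration is roughly 26 mM, but a lone solute cannot aggregate, and interactions between neutral images in water should be negligible. The box therefore represents infinite dilution adequately.

Sampling is the next possible limit. Water rearranges around a small alcohol in picoseconds to tens of picoseconds, and hydroxyl rotation is similarly quick. The slowest relevant motion is probably the backbone torsion of 1-propanol. A barrier of roughly 3 to 4 kcal/mol implies crossings every few tens to hundreds of picoseconds, so each 5 ns window should contain many. Hydration free energies of around minus 5 kcal/mol, even with larger opposing components, divide into modest steps across 24 windows, making poor BAR overlap unlikely.

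Removing electrostatics before softening the van der Waals interactions prevents water from collapsing onto exposed multipoles. The vacuum leg accounts for intramolecular terms removed along the way. Scaling hydroxyl quadrupoles by 0.6 might look arbitrary, but it is an established AMOEBA convention for alcohols that brings their hydrogen bonding into line with the water model. Fitting torsions afterwards lets them reflect the final electrostatics. Library van der Waals parameters are well suited to such simple primary and secondary alcohols, and with pKa values around 16 to 17, ionisation is irrelevant. Fermentation broth would have different activity coefficients, but the requested quantity is explicitly the infinite-dilution value.

None of these risks warrants altering the protocol, so the job should go ahead as planned. Convergence is very likely, and any remaining disagreement with experiment, perhaps several tenths of a kcal/mol as a rough estimate, would mainly reflect the force field.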